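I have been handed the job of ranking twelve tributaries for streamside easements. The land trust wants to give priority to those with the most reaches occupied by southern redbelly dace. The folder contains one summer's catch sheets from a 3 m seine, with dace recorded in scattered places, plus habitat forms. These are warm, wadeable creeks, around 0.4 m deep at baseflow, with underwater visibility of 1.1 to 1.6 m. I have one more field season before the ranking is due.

My ranking depends on whether the zeros are real, and I can't trust these yet. Dace swim in the open, where snorkeling often detects them two to three times as frequently as a small seine. My instinct is to keep netting because the water is hazy, but haze lowers seine detection too. Our depths also favor a snorkeler while doing nothing for the net. A good tributary could lose its easement simply because we missed its fish.

I'll therefore snorkel 150 m reaches at least twice, in good daylight, after confirming that visibility exceeds 1 m. We'll work upstream at about 2 m per minute and log clarity, depth, velocity and temperature. The evidence covers few species, so I'll check locally by seining some reaches after snorkeling them.

I'll fit an occupancy model with method and those covariates on detection, adding depth squared and letting clarity and depth effects differ by method. Where the chance of missing dace in k visits, (1 − p)^k for per-visit detection p, stays high, we'll return. Then I'll rank tributaries by estimated occupied reaches.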